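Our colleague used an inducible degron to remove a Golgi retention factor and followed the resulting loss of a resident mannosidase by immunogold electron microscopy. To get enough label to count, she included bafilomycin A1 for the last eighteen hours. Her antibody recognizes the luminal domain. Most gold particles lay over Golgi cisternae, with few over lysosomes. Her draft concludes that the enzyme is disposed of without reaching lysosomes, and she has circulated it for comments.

The micrographs show where the enzyme sits after bafilomycin, which may differ from where it is normally destroyed. The drug neutralizes the Golgi too, and prolonged exposure appears to prevent some proteins from leaving. Better resolution cannot correct that. Moreover, digestion of the luminal epitope would make lysosomal enzyme invisible to her antibody.

The essential revision is a lysosome blot with bafilomycin omitted. She should grow induced and uninduced cultures, each with and without E64d, leupeptin and pepstatin A for the last 24 hours. After a 24-hour feed with dextran-coated magnetite and a 24-hour chase, she should break the cells without detergent and pass the postnuclear supernatant through a magnetic column. The captured material needs checking for Golgi and endoplasmic reticulum markers.

She should then compare full-length forms and fragments, normalized to LAMP1. More enzyme together with fragments after induction would support delivery. Less enzyme would not refute it, because lysosomes may consume it as it arrives. That is why she needs the inhibitor cultures, in which it may survive long enough to be detected. Both sets should also be labeled for the enzyme and a lysosomal marker.

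Several smaller additions would help. She should establish background in mannosidase-null cells and report Golgi and lysosomal label separately as shares of total cellular label. An endogenous cytosolic tag would let her seek small membrane stubs on long exposures of untreated lysates. She can then ask whether bafilomycin diminishes those stubs, consulting the images because blocking either transport or digestion would do so. If the enzyme undergoes normal cleavage, repeating the isolation with that protease inhibited will test whether cleavage is required for delivery.

The exit block has been inferred from location and may not apply equally to every cargo. Even so, the draft's conclusion is unsupported, and a negative inhibitor result would leave the question open.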